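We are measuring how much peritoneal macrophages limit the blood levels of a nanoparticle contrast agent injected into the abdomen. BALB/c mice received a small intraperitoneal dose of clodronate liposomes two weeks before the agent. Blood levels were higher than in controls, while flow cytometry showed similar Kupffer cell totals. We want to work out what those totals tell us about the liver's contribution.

Count Kupffer cells in treated and control mice 24 hours after clodronate, because even small doses drain to the liver. If N cells were present, a fraction d died and R replacements accumulated, the later total is N(1 − d) + R. Once R approaches Nd, any loss becomes invisible. Early on, R is small, so d ≈ 1 − treated count/control count. Recruits initially lack TIM4, so also compare TIM4-positive fractions among all Kupffer cells at two weeks. Expect extensive turnover, although evidence across strains is thin. Your matching totals cannot exclude a liver contribution.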